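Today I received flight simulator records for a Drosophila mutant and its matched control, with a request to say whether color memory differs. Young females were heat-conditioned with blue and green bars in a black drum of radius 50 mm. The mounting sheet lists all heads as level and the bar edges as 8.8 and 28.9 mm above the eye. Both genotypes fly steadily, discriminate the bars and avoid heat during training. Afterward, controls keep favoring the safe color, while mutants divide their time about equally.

These scores arise when a fly links a color with heat and keeps steering away from it after the heat stops. On black, that can fail even in normal flies if the bars fall at or below the eye's equator, whether through low placement or an upturned head. Discrimination and training avoidance would not reveal the failure.

Here, arctan(8.8/50) is about 10° and arctan(28.9/50) is about 30°. With level heads, both genotypes saw bars centered at +20°, just where I would have put them. The controls' lasting preference agrees with that. I have no reason to move anything or pilot other heights.

I will do the ordinary analysis. For each fly, I will calculate (safe time − punished time)/total time during the heat-off test. I will then compare the genotypes directly with a Mann-Whitney test and report the difference with a confidence interval. If the mutants score reliably lower, I will report impaired color memory in this assay.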